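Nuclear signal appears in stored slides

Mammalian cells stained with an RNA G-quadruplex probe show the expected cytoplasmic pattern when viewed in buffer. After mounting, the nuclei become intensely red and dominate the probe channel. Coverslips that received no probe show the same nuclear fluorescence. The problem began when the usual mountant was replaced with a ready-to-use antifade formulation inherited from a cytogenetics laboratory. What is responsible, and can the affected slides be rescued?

The mountant almost certainly contains propidium iodide, a red DNA counterstain included in some cytogenetics antifades. That explains the nuclear signal without probe. Check the label, or mount one unstained coverslip in each medium to confirm.

Rescue is possible but unreliable. Soak the coverslips off in PBS, wash several times for ten minutes each, and remount in counterstain-free antifade. Try a no-probe coverslip first to see whether the signal clears, and expect to restain with probe afterwards. Spectral unmixing may salvage illustrative images.

For quantification, stain fresh coverslips. Propidium iodide also binds RNA, so masking the nuclei will not remove its contribution, and it may compete with the probe. Return to the original mountant or image in buffer, adding DAPI if you need a nuclear marker.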